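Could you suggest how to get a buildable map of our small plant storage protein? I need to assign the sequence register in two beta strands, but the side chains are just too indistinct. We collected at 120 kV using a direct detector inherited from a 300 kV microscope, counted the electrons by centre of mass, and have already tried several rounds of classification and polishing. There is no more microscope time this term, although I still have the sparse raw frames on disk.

Go back to those frames, because some detail was probably lost during counting. At your voltage, many electrons leave broad clusters in which weak charge, likely backscattered, shifts the centre of mass away from the impact. The brightest pixel is a better position, but retaining the cluster's shape works best.

Threshold the gain-corrected frames and find connected clusters. Keep sub-pixel centroids for those of one to four pixels. For anything larger, divide one count equally over its pixels, so that an eight-pixel cluster adds 1/8 to each.

This has been established on only one camera model, so test it with your current particles and alignments. Convert each half-map Fourier shell correlation to SNR = 2FSC/(1 − FSC), and look for a new-to-old ratio above one at high frequency.

Then rerun everything from motion correction, even if the resolution has barely moved. For a small protein, most of the benefit can come through better alignment. Hope for a few tenths of an ångström, and assign the register only where bulky side chains anchor it.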